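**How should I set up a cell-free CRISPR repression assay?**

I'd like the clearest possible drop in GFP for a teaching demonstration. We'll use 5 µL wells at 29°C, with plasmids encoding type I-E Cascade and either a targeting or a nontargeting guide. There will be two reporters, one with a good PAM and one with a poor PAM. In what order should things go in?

**Top answer**

The customary move is to make the repressor before introducing its target. Timing habits don't always carry between systems, so check which effector you have. With type III-A Csm, a head start can inexplicably erase repression, and you would begin with all plasmids together and guides aimed early in the transcript.

Yours is type I-E Cascade, for which pre-expression is known to strengthen repression. Your poor-PAM reporter already supplies the appropriate control, and may dim somewhat too.

Express Cascade and its guide for three hours, add the reporter, and compare each reporter with its nontargeting reaction.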